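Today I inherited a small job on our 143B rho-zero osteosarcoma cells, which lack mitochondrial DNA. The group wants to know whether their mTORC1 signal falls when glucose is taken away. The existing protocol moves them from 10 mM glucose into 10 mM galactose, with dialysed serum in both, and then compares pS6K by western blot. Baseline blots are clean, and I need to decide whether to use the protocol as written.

I will run the galactose swap as planned. That design misleads when cells can make up their ATP through respiration. LPS-activated dendritic cells do so, which keeps their AMPK off and their mTORC1 on despite the missing glucose. Our cells have no mitochondrial DNA and hence no working respiratory chain. They depend on glycolysis, which galactose supports poorly, so there is no respiratory rescue to conceal a response.

I will wash matched dishes into the two media and blot pS6K against total S6K, with pACC to confirm energy stress. A dish given 20 nM rapamycin will show what a silenced pathway looks like. Because these cells will not last long without glucose, I will sample early and record viability at each harvest, choosing the timing from their own behaviour.

If pS6K declines and pACC increases while the cells are still intact, I will take the ordinary reading that they need glucose to sustain mTORC1. I will exclude harvests with substantial death, since dying cells lose phosphorylation for many reasons.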